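Once a marker can exist apart from its source, seeing the marker no longer locates the source. Today's reading gave me a botanical example. A red reporter meant to stay in a root cell's endoplasmic reticulum partly remains free and seeps next door, so silent cells seem to express the gene. Independent plant lines carrying the same reporter could all repeat the illusion. The cure is to require fluorescence in the reticulum itself.

What I take from this is that a false signal can be perfectly reproducible, and that exposing it takes a different observation.

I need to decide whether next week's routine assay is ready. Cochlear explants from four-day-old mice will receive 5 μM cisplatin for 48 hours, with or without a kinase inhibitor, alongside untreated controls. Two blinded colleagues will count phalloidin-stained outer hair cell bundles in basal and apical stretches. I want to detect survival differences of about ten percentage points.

My two counters resemble those independent plant lines: they can agree and both be wrong. The bundle is my red glow, and the cell body is the source I assume goes with it. The separation happens differently, since the bundle stays put while the body is lost. Cisplatin does this to roughly 7% of cells, enough to inflate survival and blur the difference I want. With gentamicin, at about 2%, the plan would have been reasonable.

So it isn't ready. I'll add myosin VIIa staining and collect stacks through the cell bodies over matched 220 μm stretches. My colleagues will score individual planes, because a projection can place an orphaned bundle over a neighbour's body. I won't subtract a flat 7%, which is only approximate. In all three groups, a bundle will count only if its own body is there.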